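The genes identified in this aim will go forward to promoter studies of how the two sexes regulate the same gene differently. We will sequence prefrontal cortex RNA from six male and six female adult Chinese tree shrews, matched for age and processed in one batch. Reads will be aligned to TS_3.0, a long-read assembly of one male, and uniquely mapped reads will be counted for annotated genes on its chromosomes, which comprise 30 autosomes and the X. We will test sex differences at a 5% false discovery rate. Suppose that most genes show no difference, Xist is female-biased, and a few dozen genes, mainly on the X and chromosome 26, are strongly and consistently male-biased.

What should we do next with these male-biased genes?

Six animals per sex, with perhaps 25% variation between individuals, give a standard error near 15% for a sex difference. A twofold effect is almost five standard errors, and a 5% false discovery rate implies only about two false calls among forty, so chance is an unlikely explanation. Matched ages, one batch and female-biased Xist also make processing effects or swapped labels unconvincing.

The direction on the X is harder to explain. Males have one copy and females have one active copy, so I expect equality, or a female excess where genes escape inactivation. Hormones could raise some genes in males, but should not concentrate their targets on two chromosomes.

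Males also carry a Y, and the chromosomes being counted include none. Y transcripts can align to their closest available relatives, usually on the X. At 95% identity, a 100-base read has only five mismatches and can pass as uniquely mapped because its true source is absent. If a Y copy is expressed as strongly as its X partner and half its reads cross over, males appear 1.5-fold higher without any regulatory difference. If the partner is weakly expressed, the excess could be tenfold, in every male.

Chromosome 26 could likewise hold relatives of Y genes. Because the assembly came from a male, it could also contain misplaced Y sequence, or a truly sex-linked segment. RNA counts cannot separate these possibilities, and each risks sending you after the wrong promoter.

I think it likely that many of these hits reflect Y-derived reads, so I would hold the promoter studies and establish their origin first. Sequence genomic DNA from both sexes, looking at these loci for male-only variants and absent female or excess male coverage. Then recount the RNA with the identified Y copies represented separately, using positions that distinguish the copies. Only genes whose shared copy remains male-biased should go forward as cases of the same gene being regulated differently.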